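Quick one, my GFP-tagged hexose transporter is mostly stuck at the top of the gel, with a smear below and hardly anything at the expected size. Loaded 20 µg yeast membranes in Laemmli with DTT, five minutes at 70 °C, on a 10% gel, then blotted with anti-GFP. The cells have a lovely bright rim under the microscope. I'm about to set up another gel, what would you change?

I'd drop the 70 °C step. Hexose transporters are very hydrophobic and can aggregate in SDS even at that temperature, which would give this pattern. The bright rim suggests that the protein is made and delivered properly.

Take a fresh aliquot of membranes, since the aggregation rarely reverses, and incubate in sample buffer at 37 °C for 15 minutes, with at least 2% SDS and 50 mM fresh DTT. Spin for two minutes at room temperature and load the supernatant. I'd also load less, about 5 to 10 µg. Your 10% gel is fine.

On the same gel, compare room temperature for 20 minutes, 37 °C, and 37 °C with 6 to 8 M urea, keeping one 70 °C lane for reference. If only urea works, use it routinely. If everything still sticks, the protein probably aggregated earlier, so make fresh membranes with protease inhibitors and keep them cold during bead beating.

Don't worry if the band runs below the predicted 90 kDa or so, as membrane proteins often migrate fast, especially when the GFP stays folded. That folded GFP also lets you image the unfixed gel for fluorescence before transfer, so you can see which treatment worked without waiting for the blot.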